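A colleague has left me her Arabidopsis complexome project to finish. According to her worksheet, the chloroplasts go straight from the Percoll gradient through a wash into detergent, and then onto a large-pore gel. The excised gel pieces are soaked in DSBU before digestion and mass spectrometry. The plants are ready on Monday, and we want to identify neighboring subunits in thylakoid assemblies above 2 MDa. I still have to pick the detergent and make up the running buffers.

Will extraction be difficult? It would be if DSBU reached the chloroplasts before the detergent, since they would then resist digitonin and call for SDS. Here DSBU is applied only to gel pieces. I am dissolving untreated membranes, and nothing covalent will hold the assemblies together during the run, so SDS would dismantle them. I will use digitonin, keep the extract cold, and prepare standard blue native buffers with Coomassie. Afterward I will cross-link the pieces as written and confirm that known subunits migrate together.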